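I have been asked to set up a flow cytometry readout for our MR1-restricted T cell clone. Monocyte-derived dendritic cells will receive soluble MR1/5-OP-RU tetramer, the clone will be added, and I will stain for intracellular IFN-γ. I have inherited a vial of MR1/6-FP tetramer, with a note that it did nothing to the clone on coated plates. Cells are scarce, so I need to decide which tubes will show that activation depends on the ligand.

Ordinarily I would trust that note and treat 6-FP as zero, but coated plates only test direct recognition. Given to dendritic cells at high concentrations, the same tetramer can activate a clone, so I could overstate specificity. That behavior is known from one clone and is unexplained, which means I must check ours. I will pair every 5-OP-RU concentration with a 6-FP tube containing both cell types, and use cocultures without tetramer as background. I will watch for a rise at the top, then work where 6-FP matches background and 5-OP-RU responds clearly without saturating.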